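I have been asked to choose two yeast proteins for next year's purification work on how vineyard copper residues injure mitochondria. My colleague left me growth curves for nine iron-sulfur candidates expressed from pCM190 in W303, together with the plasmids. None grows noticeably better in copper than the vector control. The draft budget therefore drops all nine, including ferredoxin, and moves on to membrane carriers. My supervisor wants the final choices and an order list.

I recommend repeating the screen in BY4741 before we commit the budget. Its defect in Hap1, a regulator of respiratory genes, lets extra ferredoxin protect against copper, whereas W303 can show nothing. Spare capacity may explain the difference. Either way, these flat results could make us discard the very protein we should purify. I won't weaken the host further, since losing methionine sulfoxide reductases can erase protection and losing SOD2 can reverse it.

The evidence for this host effect is thin, covering one protein and one metal, so I'll start with ferredoxin in both strains side by side.

For the full set, I'll use supplemented yeast nitrogen base with 2% glucose and no doxycycline. Cluster assembly is essential on glucose, and respiratory medium might change the limiting target. I'll titrate copper nitrate on vector controls, trying 0.6–1.1 mM and aiming for a doubling time near seven hours. Exponential cultures will be diluted to OD600 0.1 and followed at 30°C, with and without copper, in at least three independent experiments. I'll calculate ln(2)/doubling time, subtract the vector rate, and divide each gain by the fold overexpression from qRT-PCR.

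W303 remains useful for checking hits and important negatives with partial loss-of-function alleles, at a dose the wild type barely notices. I'll also restore HAP1 in BY4741 to measure background dependence, without dropping hits whose protection vanishes.

Before ordering columns, I need evidence of damage, because pathway neighbors such as Isu1 can protect too. I'll preload cells with iron-55, remove the label, incubate with or without copper, and count the label in each immunoprecipitated protein, checking recovery. Last, I'll ask whether extra protein restores Rli1-dependent ribosomal subunit export. The purification slots should go to candidates that lose iron and also have genetic support.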